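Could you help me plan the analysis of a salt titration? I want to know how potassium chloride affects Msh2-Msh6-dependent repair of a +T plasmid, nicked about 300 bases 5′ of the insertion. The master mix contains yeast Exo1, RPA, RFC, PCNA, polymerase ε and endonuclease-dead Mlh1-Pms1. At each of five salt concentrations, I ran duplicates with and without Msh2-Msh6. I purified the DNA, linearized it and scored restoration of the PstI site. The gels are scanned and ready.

Your existing controls are enough, and you can use the standard analysis.

1. Measure the bands and express cleavage as 100 × fragments / (fragments + full-length linear DNA).
2. At each salt concentration, subtract the value without Msh2-Msh6 from the value with it. Matching matters because nonspecific Exo1 activity may also vary with salt.
3. Plot the differences against concentration, and show the raw duplicates alongside them.

I did consider whether unrepaired plasmid could contribute to your bands. That happens when active Mlh1-Pms1 incises the insertion-bearing strand close to a +T site and PstI nicks the other strand. Measuring it takes a polymerase-free reaction with all the nicking machinery intact. Your Mlh1-Pms1 cannot incise DNA, and your original nick is far too distant, so that correction is unnecessary.

Your choice of polymerase also makes the subtraction reasonable. Polymerase δ can displace more DNA when Msh2-Msh6 is absent, which is why those reactions need the recognition-defective F337A complex as a comparison. Polymerase ε lacks that displacement activity, so go ahead with your curve.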